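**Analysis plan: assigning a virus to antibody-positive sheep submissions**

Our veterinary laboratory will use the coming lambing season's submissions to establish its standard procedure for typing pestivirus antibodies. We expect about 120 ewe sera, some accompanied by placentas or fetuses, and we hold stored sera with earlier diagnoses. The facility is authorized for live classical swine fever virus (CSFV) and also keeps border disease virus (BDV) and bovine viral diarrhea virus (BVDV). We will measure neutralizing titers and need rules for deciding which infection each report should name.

**Basis.** A titer arises from the meeting of a ewe's antibodies with one particular strain, so it may represent the rest of that virus species poorly. Infection with the Italian ovine pestivirus, a CSFV relative, typically produces titers in the thousands against genotype 2 CSFV but in the tens against genotype 1. BDV titers generally exceed the latter. A procedure using genotype 1 alone would therefore tend to call these infections BDV. This holds for pregnant ewes about six weeks after experimental infection with one isolate, tested against subgenotype 2.3.

**1. Panel.** Every serum will be tested in the first round against Diepholz (genotype 2), Alfort/187 (genotype 1), BDV and BVDV, plus the ovine virus if we can source it. This is the essential provision. No genotype 1 result will serve as a condition for further testing, because the animals of interest would fail it.

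**2. Measurement.** All titrations will continue to endpoint. The two CSFV genotypes will occupy separate columns and will never be averaged.

**3. Interpretation.** A titer against Diepholz or the ovine virus well above both BDV and BVDV will be reported as suspected CSFV-related infection. BDV exceeding Alfort/187 will never be sufficient for a BDV report.

**4. Identification.** The panel does not reliably distinguish the ovine virus from CSFV, as genotype 2 titers can match or surpass those against the infecting virus. The ovine infection also gives positive CSFV E2 antibody ELISA results in serum and positive CSFV RT-qPCR results in placental and fetal tissue. Available tissues will therefore undergo an RT-qPCR specific for the ovine virus.

**5. Earlier diagnoses.** Several stored sera reported as BDV will be titrated against Diepholz and BDV at matched virus doses. Because the expanded panel's specificity in true BDV infection is not established, a serum from a sequence-confirmed BDV case will run alongside. A clear Diepholz preference in the stored sera, absent from that control, will suggest mistyping.

**6. Referral.** The duty virologist will forward every CSFV-like result to the veterinary authority for exclusion of CSFV.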